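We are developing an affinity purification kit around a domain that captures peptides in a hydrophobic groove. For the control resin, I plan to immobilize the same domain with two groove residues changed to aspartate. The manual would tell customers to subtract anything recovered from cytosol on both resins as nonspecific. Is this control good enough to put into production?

A partner can survive a charged groove and still be groove-sensitive. In human TRC40, aspartates weaken most clients' binding but spare golgin-84, whose binding falls with lysines at the same positions. My own guess is that its transmembrane histidine attracts the aspartates, but I wouldn't select proteins by sequence.

Your domain could have similar exceptions. Blot every survivor from empty, parent, aspartate and lysine resins side by side, normalized to immobilized domain. Loss on either mutant means groove-sensitive binding, which customers should not subtract. Make the lysine resin before committing to production.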